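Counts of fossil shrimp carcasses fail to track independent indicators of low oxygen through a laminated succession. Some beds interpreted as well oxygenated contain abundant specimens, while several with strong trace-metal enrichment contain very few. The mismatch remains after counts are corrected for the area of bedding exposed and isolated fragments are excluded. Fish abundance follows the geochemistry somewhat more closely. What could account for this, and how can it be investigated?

The likeliest explanation is that the carcass counts include moults. Shrimp shed repeatedly, and their shells can stay articulated, so excluding fragments does not remove them. Habitable, oxygenated bottoms could therefore yield many apparent bodies. Fish do not moult, which would explain their closer fit.

Test this first by rescoring about thirty specimens per bed, where available, from several contrasting beds, blind to the geochemistry. Muscle or gut contents indicate carcasses, and ultraviolet light helps reveal phosphatised tissue. Laminated cuticle does not identify a carcass, as thin shrimp moults can retain it. Empty, articulated shells with displaced or missing carapaces suggest moults, though emptiness counts only in beds that routinely preserve muscle. Keep an uncertain category, since decay also empties bodies, and replot each group. The explanation is supported if probable moults account for the excess in oxygenated beds.

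If the mismatch survives, consider ecology next. Persistent anoxia excludes bottom-dwelling shrimp while fish still sink from above. Carcasses should then peak at intermediate or fluctuating oxygen levels, and bottom-dwelling fish should show a similar pattern.

Burial rate is the other good candidate, because rapid deposition preserves shrimp while diluting metals. Look for graded laminae in thin section and normalise metals to aluminium.

Should neither fit, resample the actual fossil-bearing laminae for pyrite framboid sizes and fine bioturbation, since bulk geochemistry can average away brief changes in oxygen.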